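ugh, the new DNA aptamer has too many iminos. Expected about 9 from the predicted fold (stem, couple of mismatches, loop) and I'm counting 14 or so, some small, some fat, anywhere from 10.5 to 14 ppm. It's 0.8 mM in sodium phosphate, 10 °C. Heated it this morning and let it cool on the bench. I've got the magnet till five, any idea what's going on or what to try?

My best bet is a mixture of your hairpin and a dimer, which 0.8 mM DNA and slow cooling both encourage. Next would be a second monomeric fold. Some extras may also be innocent, since loop and mismatch iminos often appear at 10 °C, typically as broad peaks around 10.5 to 11.5 ppm. Small extra peaks at 12 to 14 ppm point more towards a second species.

Save a 1D now, then dilute an aliquot to about 80 µM in low-salt buffer, such as 10 mM phosphate with 10% D2O. Heat it at 95 °C for five minutes and put it straight into ice water for ten. Meanwhile, run the original at 5, 15, 25 and 35 °C. Exposed loop iminos should fade early, whereas a second structure tends to lose its peaks as a group.

Then give the dilute sample 30 to 60 minutes at 10 °C. If the extras shrink relative to the main peaks, dimer is likely. Snap cool the concentrated sample too, and check it immediately and again before five. If they creep back, work at 0.2 to 0.3 mM with less sodium.

If the ratios don't change, suspect competing folds or a wrong prediction. An hour's TOCSY will help, because more cytosine H5–H6 peaks than you have cytosines means more than one species. If you have the ligand, add a slight excess, plus any magnesium or potassium used in the selection, since many aptamers only settle into one fold when bound. For a G-rich sequence, sharp peaks at 10.5 to 12 ppm that survive warming would suggest a quadruplex.

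After five, run a cold 15 to 20% native gel of slow-cooled and snap-cooled material, so set aside a few microlitres before reheating. A slower band supports dimer. If the mixture persists, check purity on a denaturing gel, then redesign the stem or any nonbinding loop.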